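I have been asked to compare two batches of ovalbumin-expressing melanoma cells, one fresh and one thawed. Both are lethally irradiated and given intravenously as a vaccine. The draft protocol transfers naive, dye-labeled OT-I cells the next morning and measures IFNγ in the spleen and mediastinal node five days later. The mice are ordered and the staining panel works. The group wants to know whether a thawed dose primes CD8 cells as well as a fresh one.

First I need to match the transfer time to the thing we want to describe. Here that is the injected dose itself, so the next morning is right.

That timing would worry me if we meant to describe an established tumor. Small melanoma lung nodules can activate naive CD8 cells in tumor-free nodes while producing few IFNγ effectors, with no need for invasion or progressive growth. A day 1 transfer hides this, probably because of the dying cells just injected. Labs have had mixed results, so anyone making a claim about nodules should check with a later transfer in their own model.

Our cells are lethally irradiated and will establish no nodules. Any stimulation from their death is part of the vaccine we are testing. I have no reason to add staggered transfers, a noninvasive line or nodal PCR, and I will follow the draft.

1. I will randomize mice to fresh vaccine, thawed vaccine or vehicle, matching cell number, irradiation dose and injection volume between batches. I will also record viability and wash both preparations alike.
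2. The next morning, every mouse will receive the same number of labeled OT-I cells from one pool.
3. Five days after transfer, I will harvest the tissues and restimulate for five hours with peptide and a secretion inhibitor, keeping wells without peptide for background.
4. I will gate on live donor CD8 cells and record division, the fraction making IFNγ and the number of producers per organ.
5. Treating each mouse as one replicate, I will report the difference between batches with a confidence interval and compare it with the largest loss we agreed beforehand to accept.

That direct comparison will tell us whether the thawed batch is good enough.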